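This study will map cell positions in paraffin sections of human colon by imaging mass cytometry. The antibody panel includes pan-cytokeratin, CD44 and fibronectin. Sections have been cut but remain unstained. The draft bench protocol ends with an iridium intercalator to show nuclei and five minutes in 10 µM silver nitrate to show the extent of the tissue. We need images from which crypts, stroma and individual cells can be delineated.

We will remove the silver step. Even at 10 µM, silver nitrate applied after the intercalator can create flakes containing both metals, leaving false nuclear signal that persists when the silver channel is ignored.

The outline will instead come from pan-cytokeratin, CD44 and fibronectin. Each channel will be rescaled as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles as the limits, and clipped to between zero and one. We will average those that stain well and segment cells using that average together with iridium.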